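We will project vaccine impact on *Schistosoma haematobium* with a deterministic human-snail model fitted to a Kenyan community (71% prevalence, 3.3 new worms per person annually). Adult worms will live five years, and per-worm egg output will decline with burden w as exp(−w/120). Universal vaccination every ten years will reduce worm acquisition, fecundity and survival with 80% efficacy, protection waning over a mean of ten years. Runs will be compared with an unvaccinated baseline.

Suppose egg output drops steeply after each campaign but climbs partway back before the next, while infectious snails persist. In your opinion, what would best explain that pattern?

Let's follow a worm through one campaign. Its host is vaccinated, its egg production drops at once, its risk of death rises, and few new worms arrive to replace it. That gives us the steep fall. Then its host may lose protection. With exponential waning and a ten-year mean, about 61% of recipients are still protected at five years and only 37% at ten. A surviving worm in a host who has lost protection resumes normal laying, assuming the model makes suppression reversible, and incoming larvae establish normally again. Meanwhile, children born since the campaign are unprotected.

We should ask whether relief from crowding could produce the rebound instead, since the remaining worms lay more as their neighbours die. Our mean burden is roughly 3.3 × 5, or 16.5 worms, where exp(−w/120) is about 0.87. Removing crowding entirely would raise output per worm by only about 15%. The effect is larger in heavily infected people, but total output, w × exp(−w/120), still falls with burden anywhere below 120 worms. We would need much of the egg output to come from people near or above that level for crowding to dominate, which is unlikely here. It also cushions the initial fall as worms die, and does not explain a climb years later. The threshold can shift the size of the benefit without explaining the cycle.

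Now we follow the eggs into the water. Even an 80% reduction leaves some reaching snails, and each infected snail releases many cercariae. Snails are short-lived, so their continued infection reflects a continuing supply of eggs from people.

Our best explanation is waning protection plus unvaccinated births, with residual transmission supplying reinfection. The rebound is partial because some people remain protected, worm burdens take years to rebuild, and the next campaign intervenes. We would expect shorter campaign intervals or longer-lasting protection to flatten it.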